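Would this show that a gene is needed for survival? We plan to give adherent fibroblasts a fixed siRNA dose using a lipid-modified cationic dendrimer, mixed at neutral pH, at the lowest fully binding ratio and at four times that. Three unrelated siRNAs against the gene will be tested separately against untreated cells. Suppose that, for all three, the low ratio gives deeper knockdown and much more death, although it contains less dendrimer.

**Best answer:** Sequence-specific off-target effects would be a poor explanation, given agreement among three unrelated siRNAs.

The weak point is the assumption that less carrier means less harm from delivery. A mixture can have enough carrier to bind its cargo and too little to stay dispersed. The resulting masses probably drop onto attached cells, so that delivery and injury rise together.

Your low ratio could thus produce both knockdown and death without one causing the other, and you would call a dispensable gene essential.

With alkylated polyethylenimine and mRNA, low ratios can aggregate, transfect harder and kill more, despite almost total encapsulation and a charge beyond +40 mV. For your dendrimer this is only a suspicion. Measure diameters at both ratios after the real mixing time, and add a non-targeting siRNA at each. If the low ratio is micron-sized, prepare the same composition at about pH 5.4, with buffer-only and dendrimer-only controls. If the non-targeting particles shrink and stop killing, aggregation is implicated, though pH may alter more than size. Judge the gene using a dispersed preparation whose non-targeting version is well tolerated.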